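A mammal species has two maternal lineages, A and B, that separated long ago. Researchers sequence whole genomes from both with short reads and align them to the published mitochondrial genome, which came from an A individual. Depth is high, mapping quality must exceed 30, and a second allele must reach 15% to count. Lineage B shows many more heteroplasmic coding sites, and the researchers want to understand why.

Question 1. Does this show that B is biologically more heteroplasmic?

No. The lineage farther from the reference is expected to score higher through mapping alone, even under these filters. One untested explanation is that genuine reads are lost in divergent stretches, leaving a larger share from nuclear copies of mitochondrial DNA.

Question 2. What should the researchers do before discarding or comparing samples?

They should assign every individual using a coding-region tree and select a complete, sound reference near each lineage's root. They should then align all samples to each reference separately under identical settings, count mixed and missing coding sites, and compare references within each lineage by a rank test. If both lineages do worse on the other's reference, that is evidence of bias. All subsequent filtering and comparison should use A on A and B on B.

Question 3. What can they conclude if the difference vanishes?

The original excess was probably an artifact. Equal true heteroplasmy remains unproven, and surviving calls may still come from contamination or nuclear copies.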